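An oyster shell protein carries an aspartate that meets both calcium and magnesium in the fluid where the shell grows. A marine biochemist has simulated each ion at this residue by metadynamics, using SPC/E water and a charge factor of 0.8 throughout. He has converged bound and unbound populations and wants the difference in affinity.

The reweighted populations Pb and Pu follow the model's Boltzmann weights, giving ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex), where Vu is the accessible unbound volume and each γ is an activity coefficient.

Write each result as the true value plus a model error, e. Subtracting the ions leaves the true selectivity plus e(Mg) − e(Ca). Identical settings do not make those errors equal. At 0.8, magnesium binds carboxylate acceptably while calcium can bind too weakly, leaving a spurious magnesium advantage of around 3 kJ/mol.

Acetate exposes each error because its affinities have been measured. He should therefore simulate it with each ion, beginning at 0.80 for Mg²⁺ and 0.85 for Ca²⁺, scaling both partners and preserving neutrality. He should adjust each factor until ΔG° lies within experiment's range, then rerun the shell protein.

The site's own contribution is its selectivity minus acetate's. A remainder of 1–2 kJ/mol settles nothing, since the reference ranges are wide and 0.85 is untested against protein affinities.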